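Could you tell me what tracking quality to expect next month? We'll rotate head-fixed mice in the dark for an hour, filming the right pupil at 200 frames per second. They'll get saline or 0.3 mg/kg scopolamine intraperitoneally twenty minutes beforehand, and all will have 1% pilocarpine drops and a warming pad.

Your drops have to activate something that your injection shuts off. Whenever an agonist is used against a blocker of its own receptor, the usual dose underperforms, and larger doses bring more side effects.

Here the contested receptors are the muscarinic ones on the iris sphincter. Expect good controls, but scopolamine pupils that stay too wide for dependable tracking. You can't wait it out, because dilation lasts at least ninety minutes.

Work on the other iris muscle too. Brimonidine 0.2%/timolol 0.5% drops dampen the adrenergic drive to the dilator, and with pilocarpine they reportedly make these mice recordable. As an untested schedule, pilot 1–2 μL at injection, followed in five minutes by your pilocarpine, blotting after each. That leaves fifteen minutes before you start. Give the saline animals exactly the same drops, or you'll be comparing eye medications as well as injections.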